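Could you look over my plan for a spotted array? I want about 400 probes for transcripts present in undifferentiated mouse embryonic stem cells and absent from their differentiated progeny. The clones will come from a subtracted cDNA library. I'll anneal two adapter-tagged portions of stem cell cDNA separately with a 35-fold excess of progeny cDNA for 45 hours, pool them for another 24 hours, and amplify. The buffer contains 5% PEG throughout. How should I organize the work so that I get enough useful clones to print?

Change the pooling step before you book the printer, because this schedule will give you nothing to clone. With embryonic stem cell cDNA kept at 5% polyethylene glycol (PEG), a first hybridization beyond about 18 hours leaves no amplifiable library. The likely explanation is that too few single strands remain to form the hybrids with both adapters that PCR needs.

Keep your 35-fold driver excess and the 45 hours in 5% PEG. When you combine the portions, bring PEG to 15%, and do not denature again. Work from the actual pooled volume: with a 55% stock, add one quarter of that volume, so an 8 µl pool takes 2 µl. Anneal for 24 hours and then amplify.

This lets the library amplify and improves enrichment of a transcript absent from the driver more than tenfold, which suits the probes you want. Shared transcripts will persist at low levels, so screen the clones against both cell populations. Make the library with the PEG increase, then choose your 400 probes from the clones that pass.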